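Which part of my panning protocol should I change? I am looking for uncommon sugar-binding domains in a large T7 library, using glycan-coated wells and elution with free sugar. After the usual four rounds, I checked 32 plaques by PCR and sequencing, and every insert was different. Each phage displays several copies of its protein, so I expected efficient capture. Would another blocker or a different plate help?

Change the number of rounds first. Despite those multiple copies and your specific elution, a binder may gain just 10- to 15-fold each time you pan and amplify. Four rounds at 15-fold bring a one-in-10⁸ clone to about one in 2,000. Your 32 picks would miss it roughly 98% of the time with nothing wrong at the bench.

Use rounds = log(target odds / starting odds) / log(enrichment per round), where odds means the ratio of your clone to all other phages. To reach a tenth of the pool, allow about three rounds from 10⁻⁴, five from 10⁻⁶, and six or seven from 10⁻⁸. I would give your current pool four more, archive each, and look for repeated inserts. Then verify binding with purified protein.

That enrichment figure has narrow support, so check it by mixing a known binder with insertless phage and following its share by plaque PCR. Continuing does cost diversity, but plaque picking cannot reveal the rare clones you would preserve by stopping. If you need breadth, deep-sequence the earlier pools.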